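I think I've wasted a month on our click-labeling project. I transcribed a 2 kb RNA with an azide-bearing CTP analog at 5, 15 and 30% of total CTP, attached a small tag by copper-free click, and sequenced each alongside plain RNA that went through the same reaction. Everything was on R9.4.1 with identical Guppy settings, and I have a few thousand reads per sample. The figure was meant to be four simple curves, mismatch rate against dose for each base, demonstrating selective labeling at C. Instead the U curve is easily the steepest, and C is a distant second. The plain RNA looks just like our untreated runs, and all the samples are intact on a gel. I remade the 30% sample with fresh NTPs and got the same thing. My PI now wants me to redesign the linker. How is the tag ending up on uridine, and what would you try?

The tag is very probably on C, so hold off on the redesign. With R9.4.1 and Guppy, U is already the most error-prone base, and its curve can rise fastest even when C is modified, probably because the pore senses about five bases at once.

- First check that your curves are grouped by reference base. Grouping by called base would credit C-to-U miscalls to U.
- Then subtract the plain RNA's mismatch rate at each position in the 30% sample and rank the positions. Expect C to be enriched in the top 100 relative to the bottom 100 and the whole transcript. Plain versus untreated RNA should show no enrichment.
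- Split the Us by distance to the nearest C. Spillover should concentrate within about two bases.
- If C isn't enriched, or distant Us respond just as strongly, digest the RNA to nucleosides and locate the tag by LC-MS.

Your month probably already contains the figure: show the ranked sites' base composition, then plot excess error, including deletions, against dose for five-base windows with and without C.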